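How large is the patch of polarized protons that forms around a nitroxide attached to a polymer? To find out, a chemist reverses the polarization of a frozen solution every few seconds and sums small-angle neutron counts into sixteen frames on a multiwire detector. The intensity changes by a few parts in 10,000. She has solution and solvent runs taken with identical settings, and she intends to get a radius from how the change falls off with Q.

The radius depends on the low-Q shape, so consider everything that contributes there.

A pixel records its true intensity multiplied by 1 + ε(k), where ε is any detector ripple that repeats with frame number k. This can approach a part in a thousand, with its phase shifting between rows. Under even illumination, the rows largely cancel. Beam leaking around the stop strikes only a few pixels, however, and their ripple travels along the wires. The radial average is therefore

I(Q,k) = static(Q) + signal(Q,k) + D(Q,k),

where the detector term D grows toward low Q.

Subtracting the cycle mean gives Z = I − ⟨I⟩, which still contains the varying part of D. Fitting that would distort the radius. The identically cycled solvent contains the same D, provided the detector behaved alike in both runs. She should put the runs on a common scale and fit the radius to

Z(solution) − Z(solvent).

She should not divide frames by a beam spot, because its apparent transmission change may be mostly ε, which would then enter every Q bin.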